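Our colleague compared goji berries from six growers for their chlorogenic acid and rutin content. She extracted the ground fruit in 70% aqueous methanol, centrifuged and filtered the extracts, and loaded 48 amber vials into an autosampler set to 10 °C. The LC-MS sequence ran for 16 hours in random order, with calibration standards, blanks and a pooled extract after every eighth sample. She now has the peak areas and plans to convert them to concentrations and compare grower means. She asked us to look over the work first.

Her procedure is appropriate, and she can go ahead as planned.

A long wait in a cold tray is a concern when the analytes are very apolar carotenoid esters, such as the zeaxanthin dipalmitate abundant in goji. Concentrated extracts can lose much of that signal at 10 °C, probably through crystallization, so they are held at 20 °C with an antioxidant. However, she is measuring polar phenolics in aqueous methanol. These stay dissolved at 10 °C at ordinary extract concentrations, and cooling helps to slow their degradation. The tray setting should stay as it is.

The remaining work is routine:

1. Confirm each peak against its standard by retention time and mass spectrum, and inspect the integration.
2. Examine the blanks for carryover, particularly after the highest standard.
3. Fit a calibration curve for each compound and check that the samples fall within its range. Dilute and reinject any that lie above it.
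4. Review the pooled injections as for any batch. Plot their areas in run order, calculate the coefficient of variation as 100 × standard deviation / mean, and compare it with the method's acceptance limit.
5. If matrix effects have not already been assessed for this fruit, check the response of a spiked extract, since other fruit components can suppress ionization.
6. Calculate content as concentration × extract volume × dilution factor / sample mass. State whether the mass is fresh or dry.
7. Compare growers by analysis of variance if the residuals are suitable, using independent fruit samples as replicates. Report means with confidence intervals.

Provided the ordinary quality checks pass, she can report the results from the existing run and use the same chilled tray for her next batch.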